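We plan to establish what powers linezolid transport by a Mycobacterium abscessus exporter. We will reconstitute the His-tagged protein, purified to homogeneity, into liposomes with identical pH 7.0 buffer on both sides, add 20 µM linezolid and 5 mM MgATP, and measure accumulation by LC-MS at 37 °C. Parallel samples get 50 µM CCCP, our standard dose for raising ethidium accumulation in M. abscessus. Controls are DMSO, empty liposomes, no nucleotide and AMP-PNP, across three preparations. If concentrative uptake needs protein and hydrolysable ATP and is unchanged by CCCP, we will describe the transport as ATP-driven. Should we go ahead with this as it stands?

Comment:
Our claim would fail if ATP could produce uptake indirectly, so the first thing to ask is whether an ion gradient could be doing the work. We start with identical buffer on both sides, and there is no respiratory chain in the liposomes. A contaminating ATPase could in principle pump protons to feed an antiporter, but our protein is homogeneous, and CCCP would collapse that gradient anyway. Any small pH shift from adding nucleotide would likewise be dissipated.

The CCCP dose deserves a thought because we borrowed it from whole cells. There, it has to cross the mycobacterial envelope, and it also drains ATP, which muddles interpretation. Here it meets a bare bilayer and we supply 5 mM MgATP ourselves, so 50 µM should be ample to uncouple without removing the fuel. It might disturb the protein at that concentration, but that would reduce uptake, and we are only drawing our conclusion if uptake is unchanged.

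Linezolid could also appear to accumulate through binding or trapping. It is essentially uncharged at pH 7.0, so pH trapping is not a credible source of concentration. Empty liposomes account for partitioning into lipid, while the no-nucleotide and AMP-PNP samples account for binding to the protein, including its nucleotide-bound state. Passive leakage could shrink a real gradient, but that would cost us signal and could not manufacture the positive result we have specified.

Mixed orientation is similarly harmless. ATP added outside reaches only those exporters with their cytoplasmic face outward, and these will pump drug into the lumen, which is what we measure. The remainder stay idle, and differences in their proportion across three preparations should affect only the size of the effect.

We should go ahead as it stands. If concentrative uptake requires both protein and hydrolysable ATP and survives CCCP, we can describe it as ATP-driven with high confidence, because this defined system leaves no other plausible source of energy.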